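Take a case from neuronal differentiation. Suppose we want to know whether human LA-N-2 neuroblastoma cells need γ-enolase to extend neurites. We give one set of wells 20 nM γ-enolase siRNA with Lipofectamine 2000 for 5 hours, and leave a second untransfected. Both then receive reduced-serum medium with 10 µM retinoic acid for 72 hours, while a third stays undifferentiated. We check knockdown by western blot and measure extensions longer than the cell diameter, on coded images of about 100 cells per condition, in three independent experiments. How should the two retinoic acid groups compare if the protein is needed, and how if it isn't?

Let's follow the siRNA first. It enters some fraction of the cells and removes the message, while existing γ-enolase must decay or be diluted. Early neurites could therefore form on leftover protein, and poorly transfected cells will grow normally. Both effects shrink a real difference, so we need substantial depletion on the blot, compared with the untransfected retinoic acid group, before trusting a negative result.

Next we follow the cells. Only one group meets lipid and RNA, which could themselves impair outgrowth. To mimic a requirement, that stress would have to erase much of the retinoic acid response. With a modest 20 nM dose, five hours of exposure and three days in fresh medium, a small effect is more likely. Badly injured cells tend to detach and drop out of our images, so we should note density and cell health. A non-targeting siRNA would measure this contribution, and matters most if the difference is small.

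Finally we score extensions against cell diameter. The undifferentiated wells give us the baseline and show how much induced outgrowth there is to lose.

If γ-enolase is needed, we expect clearly fewer and shorter neurites after knockdown, approaching the undifferentiated level as depletion becomes more complete. If it is not, both retinoic acid groups should extend neurites similarly, perhaps with a slight transfection penalty, despite a much weaker band. A large loss in healthy cells would support a requirement, and a second siRNA or rescue would confirm that it is specific to γ-enolase.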